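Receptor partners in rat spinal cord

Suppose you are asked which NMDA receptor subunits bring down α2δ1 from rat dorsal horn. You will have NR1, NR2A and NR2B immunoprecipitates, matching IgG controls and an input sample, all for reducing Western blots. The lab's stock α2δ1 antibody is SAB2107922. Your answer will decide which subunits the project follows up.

A precipitate can contain α2δ1 and still look nearly blank with one antibody. In mouse periaqueductal gray, our stock antibody, against residues 527–576, finds the NR2A-bound pool but mostly misses the NR1- and NR2B-bound pools. Whether rat cord behaves alike is unknown, so take these precautions.

1. Probe every eluate with the α2 N-terminal antibody C5105, because dropping a subunit rests on a negative result.
2. Compare the band near 150 kDa with control IgG to exclude nonspecific binding. A good input band cannot validate an empty precipitate lane.
3. Confirm with the δ1 antibody HPA008621. Look much lower on the blot, since reduction splits the chains.
4. If the antibodies conflict, match loads by unsaturated N-terminal signal and repeat the stock and δ1 probes, which removes amount as a variable. If the stock signals equalize, load more or use C5105. If they stay unequal with δ1 present, trust C5105 and δ1. Without δ1, verify the N-terminal band first.
5. Follow up every subunit whose N-terminal signal holds up above IgG.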